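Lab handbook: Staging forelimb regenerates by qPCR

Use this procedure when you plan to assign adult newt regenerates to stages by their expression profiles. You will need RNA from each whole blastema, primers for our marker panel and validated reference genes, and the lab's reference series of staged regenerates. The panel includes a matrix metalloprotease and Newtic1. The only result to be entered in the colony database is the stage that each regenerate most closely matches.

Bulk measurements need extra work when they are used to say which cells express a gene. Adult newt red cells are nucleated, contain transcripts and gather in blastema vessels, so an enriched gene can belong to blood. Labs differ in their findings on this, and anyone naming a source should check erythrocytes and stage-matched sections in their own animals.

Here, the only output is a stage for the whole regenerate. Its blood is part of that tissue, as it is in the reference series, so the reading holds whichever cells make the transcripts. Follow the usual procedure.

1. Confirm that the samples were collected with the same dissection boundaries and handling as the reference series. Extra stump tissue would change the profile.

2. Check RNA integrity and treat with DNase, because degradation and genomic DNA can both distort the measurement.

3. Reverse-transcribe equal amounts of RNA from the samples and the reference series with the same reagents, so that the cDNAs are comparable.

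4. Run the markers and reference genes in technical replicates. Include no-template and no-reverse-transcriptase controls to reveal contamination, and put a common calibrator on every plate so that runs can be compared.

5. Calculate ΔCq as the marker Cq minus the mean reference-gene Cq, which corrects for input. Subtract the calibrator's ΔCq to obtain ΔΔCq. With amplification efficiencies near 100%, relative expression is 2^(−ΔΔCq).

6. Compare the full panel with the reference series, since a single marker can pass through the same level while rising and falling.

7. Enter the closest matching stage in the database. This claim needs no cell purification or localization, so proceed with the stage as assigned.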